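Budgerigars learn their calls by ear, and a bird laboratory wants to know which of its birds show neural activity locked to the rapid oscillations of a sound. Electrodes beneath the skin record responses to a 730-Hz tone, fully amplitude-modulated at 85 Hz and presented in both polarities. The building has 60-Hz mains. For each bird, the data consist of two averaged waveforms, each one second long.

Multiplying two sinusoids produces their sum and difference frequencies. Modulating this tone therefore adds components at 645 and 815 Hz, each with half the amplitude of the 730-Hz carrier. Neurons can lock to all three.

The electrode adds contributions from populations with different delays. A delay difference d produces a phase difference of 2πfd, which depends on frequency f. Contributions can thus oppose each other at 730 Hz while partly surviving at a sideband. It follows that an absent carrier peak cannot establish absent phase locking, and the decision must cover all three components.

None is a multiple of 60 Hz, so retain them all. Subtract each bird's two averages, transform without padding, and divide each target's power by the mean of 20 nearby bins free of hum and other responses. Sharing a 0.05 error rate among three F(2, 40) tests sets the cutoff at 4.54. One passing target suffices, provided a recording with the sound path blocked excludes leakage.

This argument does not predict how many birds will pass only at a sideband, so record the passing frequencies for each.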